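A second test protects you only against mistakes that it cannot make itself. Take the mapping of a protein's binding sites by pulling it down with its DNA. Occupied sites near transcription starts can be missed, possibly because other machinery is in the way. Another study using that principle tends to miss them too, and direct targets get called indirect.

Or take a Western blot, where antibodies from different companies light up one strong band. It can still be the wrong protein, probably because they recognise overlapping regions and cross-react alike. In both examples, confidence grows while the original weakness goes untested.

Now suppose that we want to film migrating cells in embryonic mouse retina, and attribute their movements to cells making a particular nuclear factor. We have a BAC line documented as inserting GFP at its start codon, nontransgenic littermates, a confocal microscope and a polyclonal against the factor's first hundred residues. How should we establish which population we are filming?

Whatever we choose will be vouching for another signal, so it needs a separate way of being right. Otherwise, agreement is built in. You might reach for the polyclonal, but its target is just the stretch most likely to be left attached to GFP. Like the two blot antibodies, our channels could then be seeing one wrong molecule. We would credit the movements to cells that may never make the factor.

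So remember that a documented replacement can really be a fusion. Look for cytoplasmic staining that follows GFP and is missing in littermates. Sequence the junction, and stain other cells expressing any fusion you find. If it is recognised, take an independent cell-type marker and measure its overlap, in both directions, with GFP in transgenics and with the factor in littermates. Include an age when the native pattern shifts, and require the reporter to shift with it.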